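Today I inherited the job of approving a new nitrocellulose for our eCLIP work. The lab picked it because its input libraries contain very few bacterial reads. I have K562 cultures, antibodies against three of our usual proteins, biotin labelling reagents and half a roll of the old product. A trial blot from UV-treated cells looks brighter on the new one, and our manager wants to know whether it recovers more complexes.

A CLIP blot shows non-crosslinked RNA retained by the membrane as well as true complexes. Retention differs among suppliers and products, so brighter could just mean stickier. The scarce bacterial reads only address contamination, and a cleaner membrane can hold more sample RNA.

What I need most is a no-UV partner for each immunoprecipitation, made from the same number of cells. I will ligate biotinylated cytidine, split each pair across both products and image without saturation. For the region we normally excise, I will subtract local background and calculate no-UV signal divided by UV signal.

Something approaching a tenth would be ordinary, and a fifth or more deserves attention. That boundary is only a guide from sparse evidence. If the no-UV lane fades on the old roll, the new membrane is implicated. If both lanes are weak, I should examine crosslinking and recovery.

Extra background alone will not make me refuse the product, since eCLIP enrichment usually survives it. I would first make libraries on both and compare enrichment over size-matched input, significant peaks, and repetitive and abundant RNA families, using same-membrane replicates as my yardstick.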